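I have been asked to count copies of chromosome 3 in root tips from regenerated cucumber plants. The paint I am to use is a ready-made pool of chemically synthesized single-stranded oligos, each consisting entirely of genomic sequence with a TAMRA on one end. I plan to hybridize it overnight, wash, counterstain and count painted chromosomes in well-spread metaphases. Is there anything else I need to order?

A double-stranded PCR probe with two artificial flanks presents four sequences for labelled secondary oligos to bind, two on each strand. That is why, on cucumber chromosomes, such a probe paints more brightly with both flank sequences and both complements than with one secondary per flank. If I had that kind of probe, I would order all four.

What I actually have is genomic sequence from end to end, with the dye already attached. There are no flanks and there is no second strand. A secondary would have nowhere to dock, so neither a larger dose nor a better-binding pair could bring more dye to the chromosome. All my signal comes from the TAMRA on the probe itself.

So I have nothing more to order, and the ordinary direct-label procedure is right. I will prepare and denature the spreads, hybridize the pool overnight, wash as usual and counterstain with DAPI. Then I will count the painted copies of chromosome 3 in intact metaphases from each plant.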